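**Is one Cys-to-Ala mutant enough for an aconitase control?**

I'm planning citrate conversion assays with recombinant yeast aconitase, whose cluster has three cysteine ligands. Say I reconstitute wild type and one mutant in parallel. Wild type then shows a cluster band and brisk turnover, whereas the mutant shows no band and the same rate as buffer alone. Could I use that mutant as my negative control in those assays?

A negative control is judged by its spectrum and activity after reconstitution, because some proteins tolerate losing one ligand. Thermotoga maritima LarE single variants, for example, come through that treatment with almost normal absorbance and much of their assay signal, which is when doubles and a triple become necessary.

Your supposed readings already come after reconstitution. The mutant has neither band nor activity, and the parallel wild type shows that the procedure and assay work. That makes it a valid control under those conditions, so go ahead and use it.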